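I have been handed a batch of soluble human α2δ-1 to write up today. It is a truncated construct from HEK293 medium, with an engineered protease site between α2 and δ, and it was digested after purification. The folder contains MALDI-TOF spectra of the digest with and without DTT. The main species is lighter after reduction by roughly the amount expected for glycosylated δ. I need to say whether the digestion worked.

Could this drop be deceptive? I would worry if the sizes came from SDS-PAGE, where secreted, truncated α2δ-1 can run about 20 kDa lower with DTT despite being mostly uncut. But these values come from a mass spectrometer, so odd gel mobility plays no part. Opening disulphides within one chain barely changes its mass, and a loss this large means that a piece has left. I will take the result at face value and record that the main species is cleaved into disulphide-linked chains, without claiming an exact percentage.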